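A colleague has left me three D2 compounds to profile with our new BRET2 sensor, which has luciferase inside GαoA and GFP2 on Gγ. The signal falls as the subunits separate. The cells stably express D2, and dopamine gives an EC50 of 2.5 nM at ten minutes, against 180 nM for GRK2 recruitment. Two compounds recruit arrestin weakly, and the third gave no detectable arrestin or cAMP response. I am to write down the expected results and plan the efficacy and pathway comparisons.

I will start with dopamine. It is about seventy times more potent on this sensor than in GRK2 recruitment, so a small fraction of active receptors probably drives the whole response. Moving the tags does nothing to remove that reserve.

My instinct was to pencil in middling plateaus, but those could be thirty or more points too low. I will predict 95 to 100% of dopamine's BRET decrease for both weak agonists. The third could reach full height too, since its negative results may hide slight efficacy. Their EC50 values should move less between assays than dopamine's does.

1. I will titrate everything to about 10 µM, subtract vehicle, normalise to dopamine and leave the fitted maxima free.

2. I will include aripiprazole. Findings vary among labs, and expression and timing matter, so I need my own check. If it equals dopamine, these plateaus cannot rank efficacy.

3. I will get that ranking from Gαi1 activation or arrestin recruitment. Every read will be at ten minutes, because binding kinetics can imitate bias. GRK2 must stay constant, because adding it boosts arrestin recruitment.

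4. I will fit each pathway globally to Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. Here A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists share the system maximum Em and slope n.

5. Within each pathway, I will subtract dopamine's log(τ/KA) from each compound's. I will compare those differences between pathways, carrying the errors through, and call bias only where they differ significantly. An unbiased weak agonist can easily give full GαoA activation with little arrestin recruitment.

6. I will check any apparent bias against Gαi1, since the answer may depend on the G protein. If the third compound still gives no arrestin signal, I will record its bias as unquantified.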